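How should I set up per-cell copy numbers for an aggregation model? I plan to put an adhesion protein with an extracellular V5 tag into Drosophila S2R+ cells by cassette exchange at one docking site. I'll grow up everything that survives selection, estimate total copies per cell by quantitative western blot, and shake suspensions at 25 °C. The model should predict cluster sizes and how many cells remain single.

Best answer. Look at what happens between your measurement and your model: you merge a population to get one number, then have to rebuild its members. Many different populations collapse to that same number, and knowing that all their members passed a survival test won't tell you which one you had.

Your blot could come from uniformly sticky cells, or from very sticky cells mixed with bare ones. If you model the first and have the second, you'll probably predict too few single cells, and may lower the fitted adhesion strength to compensate.

The docking site doesn't entitle you to treat the culture as a clone. In mammalian Flp-In pools, which also share one site, some receptors are uniform while others stretch from undetectable to very abundant. That behaviour is unexplained, so I can't say whether it carries over to your fly cells.

Start by treating the shape as unknown. With blot mean M, give a fraction f no protein and the others a mean m = M/(1 − f). Draw expressers from a lognormal with σ² = ln(1 + c²) and μ = ln(m) − σ²/2, where c is their coefficient of variation. Explore f = 0, 0.25 and 0.5, and c from 0.35 to 1.5.

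If predictions differ, run V5 flow cytometry with parental controls. Scale permeabilised-cell intensities to M, since the blot measures total protein, and stain chilled live cells to see how many actually display it.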